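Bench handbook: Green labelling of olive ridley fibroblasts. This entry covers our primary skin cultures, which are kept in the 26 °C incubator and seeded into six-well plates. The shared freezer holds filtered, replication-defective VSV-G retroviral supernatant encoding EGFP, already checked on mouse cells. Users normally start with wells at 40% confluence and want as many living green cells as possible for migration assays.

1. Under biosafety level 2 containment, add 2 mL of half-strength supernatant in medium, with 4–8 µg/mL polybrene to assist uptake.
2. **Incubate at 37 °C for 12–20 hours.** This matters most, because the mammalian vector performs poorly at the cells' usual 26 °C.
3. Refeed and return to 26 °C, since prolonged warmth is not known to be safe.
4. Read fluorescence on days three and six, allowing for slow division.

Supporting evidence is limited, so first compare labelling and survival at 26, 30 and 37 °C on spare wells.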